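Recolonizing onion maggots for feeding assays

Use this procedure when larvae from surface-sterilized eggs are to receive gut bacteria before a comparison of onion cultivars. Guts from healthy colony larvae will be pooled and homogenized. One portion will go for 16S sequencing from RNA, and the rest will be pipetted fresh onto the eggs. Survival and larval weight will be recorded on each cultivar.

1. Identify what sets the inoculum's proportions. Cultured strains mixed to RNA-based ratios leave onion maggots surviving worse than germ-free ones, whereas DNA-based ratios support normal survival. Mixed recipes therefore start from DNA and, because DNA and RNA comparisons differ between labs, need survival and weight checked against natural-community and germ-free controls. Here the whole community is transferred, so sequencing cannot alter it.
2. Sequence the RNA as planned, since it only describes the sample.
3. Give every dish the same volume of well-mixed homogenate, so that all cultivars start alike.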